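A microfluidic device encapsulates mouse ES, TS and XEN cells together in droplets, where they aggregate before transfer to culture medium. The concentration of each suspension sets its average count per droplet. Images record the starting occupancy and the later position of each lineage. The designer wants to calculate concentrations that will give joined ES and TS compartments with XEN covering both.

Each final arrangement records a competition for limited ES surface, which XEN binds more strongly than TS does and which is largely settled within 24 hours.

Suppose n XEN cells each cover an area a. A compact cluster of N ES cells of radius r has area A ≈ 4πr²N^(2/3). TS can attach only while surface remains free, which requires roughly n < A/a. Thus raising n to improve the coat can exclude TS with every adhesion unchanged. For five or six ES cells, provisionally take five XEN as permissive and ten as excessive.

Random loading is approximately Poisson. A mean of five puts ten or more XEN cells in about 3% of droplets, whereas a mean of ten does so in over half.

Therefore set each concentration to the desired count divided by droplet volume, starting at six ES, fourteen TS and five XEN. Vary XEN alone, stain all lineages on days 1 and 3, and choose a dose retaining ES–TS contact under a common coat.

This geometry is approximate and findings vary among labs, so check outcomes against your recorded occupancies.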